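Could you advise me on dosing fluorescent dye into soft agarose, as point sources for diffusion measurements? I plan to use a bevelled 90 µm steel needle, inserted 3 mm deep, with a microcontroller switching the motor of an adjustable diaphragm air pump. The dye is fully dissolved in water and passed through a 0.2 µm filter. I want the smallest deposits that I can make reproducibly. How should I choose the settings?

Clogging by dye particles is the obvious fear, but your filtration removes them.

I would look instead at the fact that your pressure source starts from rest for every dose, and has a resistance to overcome before anything moves. In such an arrangement, part of each pulse is probably spent just reaching the point of release. A feeble drive gets there slowly and at an uncertain moment, so it becomes dependable only with pulses long enough to deliver a lot.

Your motor has to spin up and pressurise the tubing, and the gel resists the emerging liquid. I therefore suspect that a gentle setting would raise your minimum dose, leaving you with broader sources than you need.

With a pulsed diaphragm pump and a glass tip about 110 µm wide in oil, the smallest repeatable drops, around 25 nL, come from maximum pressure and pulses of 10 ms or less. Lower pressure roughly doubles that. Those figures rest on one device, and gel needs its own test.

Start in oil with the bare needle, at full pressure and 10 ms. Shorten the pulse by 1–2 ms at a time until shots fail or scatter jumps, then go back a step. Repeat the sweep in agarose at full and reduced pressure, comparing the total fluorescence of replicate deposits. Keep whichever setting gives the smallest consistent deposit without splitting the gel.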